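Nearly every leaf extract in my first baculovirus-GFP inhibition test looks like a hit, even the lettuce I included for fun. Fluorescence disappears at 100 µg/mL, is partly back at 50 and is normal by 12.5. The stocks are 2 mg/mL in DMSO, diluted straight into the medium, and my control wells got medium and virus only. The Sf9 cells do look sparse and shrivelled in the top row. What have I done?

You've almost certainly poisoned the cells with DMSO. Diluting 2 mg/mL to 100 µg/mL gives 5% DMSO, falling to 2.5% at 50 and about 0.6% at 12.5. That matches your pattern, since dying cells make little GFP.

Remake the stocks at 20 to 40 mg/mL and keep DMSO at 0.5% in every well, including the virus controls. If an extract won't dissolve, lower its top dose.

To confirm the cause, run DMSO alone in twofold steps from 5%, which should reproduce your hits. Also measure viability in uninfected cells given each extract, because some may be toxic themselves. Count a hit only where GFP falls against the matched DMSO control while viability stays above about 80%.

Keep the lettuce for comparison. If it still inhibits, consider pheophorbide A, a chlorophyll breakdown product that can inactivate enveloped viruses. It may not affect yours, so quantify it by HPLC and test the pure compound at matching concentrations.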